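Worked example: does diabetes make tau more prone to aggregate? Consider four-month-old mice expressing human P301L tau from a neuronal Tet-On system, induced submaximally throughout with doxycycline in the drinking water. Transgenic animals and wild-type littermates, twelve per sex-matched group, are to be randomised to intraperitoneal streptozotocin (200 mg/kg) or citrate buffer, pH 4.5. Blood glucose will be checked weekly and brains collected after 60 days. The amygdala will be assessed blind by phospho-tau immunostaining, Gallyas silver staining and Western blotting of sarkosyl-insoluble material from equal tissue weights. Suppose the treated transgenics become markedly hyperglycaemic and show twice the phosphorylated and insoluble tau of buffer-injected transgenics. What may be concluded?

The treated mice have more tau pathology, but it cannot be concluded that diabetes makes tau more prone to aggregate. They have probably received much more doxycycline and made more mutant tau.

Once blood glucose exceeds the kidney's capacity to reabsorb it, glucose spills into the urine and takes water with it. Markedly hyperglycaemic mice therefore drink several times their normal volume, roughly 15 to 30 mL a day instead of about 5. Here the inducer is in that water, and because induction is submaximal, a larger dose can drive more expression. The extra intake would begin within days, persist for most of the 60 days and affect only the diabetic animals.

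This pushes in the same direction as the reported effect and could be large enough to explain all of it. Aggregation depends steeply on tau concentration, so even a moderate rise in production could double the insoluble material. More tau also provides more substrate for phosphorylation. Randomisation, blinding and equal tissue weights cannot remove a dose difference caused by the treatment itself, and the wild-type littermates have no transgene with which to reveal it.

The experiment should be run with doxycycline delivered independently of thirst, for example by measured daily dosing, with comparable plasma levels confirmed. Medicated chow would not solve the problem, because diabetic mice also eat more. Alternatively, a constitutively expressing P301L line could be used. Human tau mRNA and total human tau should then be measured in the amygdala, including at an early time before aggregates accumulate. Simply dividing insoluble tau by total tau would not rescue the original design, since their relationship is not linear.

If the excess persists at matched expression, and is prevented by insulin replacement, it would support the conclusion that insulin-deficient diabetes promotes tau aggregation.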